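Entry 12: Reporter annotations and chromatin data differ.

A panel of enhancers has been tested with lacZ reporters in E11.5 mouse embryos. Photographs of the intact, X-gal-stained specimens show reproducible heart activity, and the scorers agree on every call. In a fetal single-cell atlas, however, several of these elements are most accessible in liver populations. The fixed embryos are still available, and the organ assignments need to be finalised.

Possible cause: The elements may work in both organs. The liver's own colour and its position under the heart probably conceal stain, although this explanation is untested. Agreement between scorers does not exclude a miss.

Remedy: Section even the convincing specimens. Cover a small panel completely, or start with heart-positive and liver-accessible elements. Accessibility predicts activity only modestly, so use it just to choose candidates.

Request xylene-free embedding, because xylene can remove the X-gal precipitate. Starting from 70% ethanol, use 20-minute baths of 80%, 95% and 100% ethanol (the last three times), followed by 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. Examine 5 µm sections spanning heart and liver, without counterstain for signal and with haematoxylin and eosin for cell identity.

Verification: Require blue within liver cells, erythroblasts included, on two or more sections. Compare with a nontransgenic control and confirm that the original staining persists. Three independent embryos should agree for random integration, or two for targeted integration.

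Reporting: Retain the heart calls, give positive/scorable counts and the examination method, and mark uncut liver negatives "not detected in whole mount".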